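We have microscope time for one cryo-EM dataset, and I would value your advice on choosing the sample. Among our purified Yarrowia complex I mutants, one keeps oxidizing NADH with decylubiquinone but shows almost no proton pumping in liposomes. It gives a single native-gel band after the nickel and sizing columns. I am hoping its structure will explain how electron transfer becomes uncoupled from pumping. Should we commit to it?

Oxidation without pumping can arise when inactive complex I carries along NDH2, a non-pumping NADH dehydrogenase that can survive both columns and escape notice on native gels. Before committing, assay mutant and wild type with 200 µM deamino-NADH, which NDH2 essentially cannot use, with and without 1 µM piericidin A. Compare rates before any normalization to complex I content, which can inflate background. If the mutant matches inhibited wild type in both conditions, you have no evidence of uncoupling. If it clearly exceeds that baseline, retest pumping with deamino-NADH and then decide.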